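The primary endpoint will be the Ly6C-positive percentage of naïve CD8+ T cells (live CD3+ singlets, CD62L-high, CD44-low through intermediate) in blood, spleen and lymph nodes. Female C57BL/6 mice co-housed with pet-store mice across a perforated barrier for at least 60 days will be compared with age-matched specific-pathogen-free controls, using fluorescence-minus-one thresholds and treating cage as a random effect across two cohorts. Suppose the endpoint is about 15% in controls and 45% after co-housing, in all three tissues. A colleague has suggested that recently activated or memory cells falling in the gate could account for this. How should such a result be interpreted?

The naïve gate separates cells by two markers that change with antigen experience. Activated and effector cells raise CD44 and generally shed CD62L, while central and virtual memory cells retain CD62L but are CD44-high. These populations expand with co-housing and often express Ly6C, but they lie largely outside the gate.

Could enough spill across the boundary to explain the result? Even if every contaminant were Ly6C-positive, moving from 15% to 45% would require them to make up roughly 35% of the gated cells, calculated as 30 divided by 85. That is far beyond plausible spillover with a consistently placed CD44 boundary. Cells activated too recently to have raised CD44 are a small, transient population, and would not supply a third of the gate in blood, spleen and nodes after 60 days.

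Provided the difference holds across cages and both cohorts, we will conclude that co-housing roughly triples the Ly6C-positive share of phenotypically naïve CD8+ T cells systemically. This would fit cytokine exposure, particularly to type I interferon, although the endpoint does not identify the signal.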